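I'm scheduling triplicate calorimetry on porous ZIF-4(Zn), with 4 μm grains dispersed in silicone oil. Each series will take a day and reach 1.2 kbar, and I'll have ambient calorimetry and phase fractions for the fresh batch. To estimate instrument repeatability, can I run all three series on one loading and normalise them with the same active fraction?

A sample that spends days in a great excess of some supporting substance does make me pause, since small interactions can then add up to a large change. With nitrogen as the medium, hours near this pressure lastingly shift ZIF-4's transition by tens of kelvin, probably through retained gas, and disable much of it, partly by forming a dense polymorph. Such powder is a new material, whose transition and phase fractions need remeasuring before any pooling.

That problem, however, belongs to a medium that gets into the pores. Silicone oil is too bulky and presses only from outside. ZIF-4 is reported to remain reversible in it up to 4 kbar, over three times your maximum.

Go ahead with one loading on three consecutive days. Keep the scan rate and integration method the same, normalise with the fresh batch's active fraction, and report the mean and standard deviation.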